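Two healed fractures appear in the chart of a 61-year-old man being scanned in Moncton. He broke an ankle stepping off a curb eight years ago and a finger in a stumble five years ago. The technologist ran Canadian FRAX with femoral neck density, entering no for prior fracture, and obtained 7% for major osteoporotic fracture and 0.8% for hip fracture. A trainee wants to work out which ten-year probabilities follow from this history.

FRAX compresses qualifying fractures into one yes or no, losing their site and number. Actual risk therefore equals its prediction times a factor for whatever was lost. For fractures over two years old, that factor is about 1.3 for major fracture after clinical vertebral or multiple fractures, and 1.7 for hip fracture after multiple fractures.

However, skull, neck, hand, ankle and foot fractures do not qualify. An ankle and a finger give a count of zero, so both factors equal one. The technologist's entry was right, and 7% and 0.8% stand.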